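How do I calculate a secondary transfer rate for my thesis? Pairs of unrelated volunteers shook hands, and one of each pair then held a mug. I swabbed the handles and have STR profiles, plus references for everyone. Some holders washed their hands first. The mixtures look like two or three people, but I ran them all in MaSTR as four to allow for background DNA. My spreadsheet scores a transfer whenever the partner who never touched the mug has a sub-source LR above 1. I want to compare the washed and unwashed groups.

Fix the scoring before comparing groups, because your spreadsheet may count transfers that never happened.

MaSTR's "sub-source" value is its Simple LR, which ignores whether someone fits the same component from locus to locus. When you model more people than are present, expect it to exceed 1 for non-contributors, probably because the loosely constrained extra component offers chance matches. Both groups could then show frequent "transfer", hiding any effect of washing.

1. Export the Overall LR instead, checking the definition in your version, since it has been labelled "sub-sub-source". It equals (1/N) × Σᵢ Πₗ LR(i,l), for N unrelated unknowns, positions i and loci l. Averaging whole-profile products asks whether the partner is present anywhere in the mixture. Name this statistic in your methods.
2. Rerun each handle at its own plausible counts, and mark calls that depend on the count. Don't automatically choose the smallest, as that can exclude a real faint donor. A stable LR for the holder does not tell you which count is right.
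3. Analyse mixtures of known composition at the correct count, one below and one above, saving both LRs for donors and non-donors. There is little evidence on how large the inflation is across kits and versions, so this check matters.
4. Compare many simulated non-contributors under each model. At most about one in a hundred should reach 100, and likewise for other values. Investigate if they routinely exceed 1. Use these results to fix a threshold well above 1, since even an Overall LR can land near 1 for an absent person.
5. Duplicate the runs, looking for agreement within a factor of about ten, and reamplify weak extracts where you can. Dropout can change a faint donor's LR enormously.

Then calculate the proportion above threshold in each group, with confidence intervals, and show whether the difference survives the alternative counts.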